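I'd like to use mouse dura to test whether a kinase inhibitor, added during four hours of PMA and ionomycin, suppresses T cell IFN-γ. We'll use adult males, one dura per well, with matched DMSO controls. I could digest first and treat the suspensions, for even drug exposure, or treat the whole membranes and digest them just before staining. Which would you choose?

The important difference is whether your cells have just been through an injury when you ask them to perform. Cells respond quickly to being cut or pulled apart, and a test begun in that state tends to understate their ability. People who study human pancreas find that same-day slices give weaker insulin responses than rested ones, probably owing to the stress of slicing.

In your first option, digestion is the injury and stimulation is the test. You risk losing much of an already small population, even in the DMSO wells. Modest inhibition could then disappear in counting noise, and you might discard an active compound.

Take the second option. Dura stimulated intact and then digested is reported to retain substantially better viability, though the gain hasn't been quantified or its cause tested. Submerge each membrane in RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A, plus inhibitor or vehicle. After four hours at 37°C, digest for 30 minutes with 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Try a few duras each way first, comparing live CD4+ counts and inhibition. As an untested but sensible precaution, keep brefeldin A in the digest, because its block on secretion is reversible.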